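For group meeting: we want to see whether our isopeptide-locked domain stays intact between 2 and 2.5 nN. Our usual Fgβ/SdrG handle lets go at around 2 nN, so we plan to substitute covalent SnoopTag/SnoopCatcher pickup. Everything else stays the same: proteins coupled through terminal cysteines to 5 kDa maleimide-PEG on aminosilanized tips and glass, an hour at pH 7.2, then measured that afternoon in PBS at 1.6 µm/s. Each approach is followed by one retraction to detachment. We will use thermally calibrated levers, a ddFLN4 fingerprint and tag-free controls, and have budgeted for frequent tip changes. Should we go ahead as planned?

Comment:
We are replacing the link that normally breaks first, so we need to ask what breaks next. The Snoop isopeptide itself is an ordinary amide and should hold as well as our backbone. Parts of the catcher may unfold around it, but that adds a reproducible length increment that we can distinguish from ddFLN4. Covalent pickup will also use up the tip and leave fragments behind, which our budget for replacements already covers.

The silane anchors are more of a concern, because bonds to silicon start failing in the low nanonewton range. Still, our fast pulling leaves little time for rupture, and these surfaces already carry us to about 2 nN. We should expect them to cost some traces without necessarily closing the window.

The cysteine junctions deserve longer. We call maleimide coupling permanent because it outlasts the interactions we usually measure. After an hour at pH 7.2 and a few hours in PBS, however, most adducts will still be closed succinimide rings, which can release the thiol under load. Hydrolysis opens the ring and gives a more resistant linkage, and tension can promote that opening. With a reversible handle, the same tip molecules are pulled repeatedly, so our successful traces may come disproportionately from anchors that survived or became stabilized. With Snoop, each tether gets one brief pull through two fresh adducts. Some of our familiar 2 nN detachments might even be anchor failures. We could therefore collect perfect fingerprints while rarely loading the domain within the intended range, and tag-free controls would not expose that.

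We should change the preparation before committing to the full run. We will open the rings after coupling, using mildly alkaline buffer overnight, then pilot a fingerprint-only construct to confirm that pickup and silane survive and that enough tethers reach 2.5 nN. Early rupture is a substantial risk with the present protocol, though we are only moderately confident that hydrolysis alone will provide enough headroom.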